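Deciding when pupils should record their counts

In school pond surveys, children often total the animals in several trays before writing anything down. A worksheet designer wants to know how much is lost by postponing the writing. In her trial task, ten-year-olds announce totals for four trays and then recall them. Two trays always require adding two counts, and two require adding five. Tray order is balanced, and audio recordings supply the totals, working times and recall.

Simply plotting recall against later work can make postponement look harmless. Children recall totals reached in several steps worse than totals reached in one, although a total's own calculation adds nothing to its storage time. With two long additions per round, totals followed by more long additions tend to come from short ones, so the most memorable totals wait longest.

Forgetting is understated by roughly the long-addition cost multiplied by the difference between delay conditions in their proportion of long-addition totals. For the first tray here, that difference is one, so the whole cost is subtracted. Neither balancing order nor matching the totals' values prevents this. Proceed as follows.

1. Set each tray's addition length independently of the others, and let the number of long additions vary between rounds. Otherwise, earlier, own and later lengths cannot all be separated.
2. Counterbalance orders across sessions, since practice can raise scores and change order effects.
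3. Mark recall against the announced total, so that faulty addition is not counted as forgetting.
4. Tabulate accuracy by position, own length and number of later long additions. Keep only delay comparisons that share position and own length.
5. Fit logit(probability correct) = child intercept + position + session + b × own addition long + d × later long additions, with position categorical. Here b estimates the own-addition cost and d estimates forgetting. For a rate per second, substitute measured later working time.
6. Refit without b. Masking is suggested if d approaches zero or becomes positive.
7. Check whether errors match running subtotals more often than equally close numbers. Competition from subtotals is a possible but untested explanation.
8. Inspect estimates by position and session before pooling.

The adjusted estimate combines elapsed time with interference. Evidence for the own-addition cost comes from children doing ordinary sums, so measure its size in the survey task itself.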